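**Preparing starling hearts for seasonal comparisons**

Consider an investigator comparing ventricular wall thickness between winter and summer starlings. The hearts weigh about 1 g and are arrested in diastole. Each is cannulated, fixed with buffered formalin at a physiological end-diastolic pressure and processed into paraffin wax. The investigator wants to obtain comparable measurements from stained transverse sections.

Physiological filling is appropriate for this preparation. It becomes hazardous when small bird hearts are filled with cryo-embedding medium and frozen whole, since the right wall may split, probably as the medium expands against rigid tissue. These starling hearts pass from formalin into wax without freezing, so the usual pressure fixation should proceed.

Hold each ventricle at its chosen pressure throughout fixation, using the same settings and duration in both seasons. Check the cannulae for leaks, because a poorly distended chamber has a misleadingly thick wall. Process all specimens on the same schedule, mixing seasons within batches where possible.

Embed each heart so that the blade passes perpendicular to its long axis. Choose sections at a consistent landmark, such as the apical end of the muscular right atrioventricular valve, and average several readings along each free wall. Compare seasons with the bird as the unit of analysis, allowing for heart size. Paraffin processing shrinks tissue, so report the values as measurements of processed specimens.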